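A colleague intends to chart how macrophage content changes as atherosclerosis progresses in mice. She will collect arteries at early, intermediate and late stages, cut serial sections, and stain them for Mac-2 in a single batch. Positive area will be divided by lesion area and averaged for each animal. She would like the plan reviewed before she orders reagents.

Mac-2 labels only some of the CD68-positive cells in a plaque, and that share falls as lesions advance. In advanced mouse plaques, it misses most of them. Her curve would therefore mix the abundance of these cells with the proportion that stain, and it could flatten or fall even while CD68 content rose. Staining in one batch and correcting for lesion size cannot separate the two.

She should amend the plan as follows.

1. She should co-stain for CD68 and Mac-2 at every stage, with a nuclear counterstain and matched IgG controls. Early lesions need this too, since their smaller mismatch may still matter.
2. She should count cells over the complete plaque cross section in three to five sections per mouse, recording those with either marker and those with both.
3. She should plot CD68 content and, separately, the number of double-positive cells divided by the number of CD68-positive cells. Comparing both across stages is the most important change.
4. She should assess overlap between CD68 and smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so a negative result leaves their contribution open. Origin requires lineage tracing, and CD68 should not be presented as a certain macrophage total.

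In mice, the mismatch is established for the brachiocephalic artery of fat-fed, Apoe-deficient males. If she uses females, the aortic root or Ldlr-deficient animals, these same steps will show whether it applies.

Mac-2 could stand in for CD68 only if her own sections showed a high positive fraction that was similar at all stages, with few Mac-2-positive cells lacking CD68. The plan should proceed with both antibodies, and each result should be reported under its marker's name.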